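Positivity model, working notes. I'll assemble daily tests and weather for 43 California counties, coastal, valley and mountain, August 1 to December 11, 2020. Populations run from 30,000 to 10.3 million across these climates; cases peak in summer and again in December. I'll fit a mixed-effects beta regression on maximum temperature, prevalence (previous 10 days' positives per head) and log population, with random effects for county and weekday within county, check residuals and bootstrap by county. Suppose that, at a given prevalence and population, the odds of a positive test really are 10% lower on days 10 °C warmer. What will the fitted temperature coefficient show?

With a logit link, my coefficient is the change in log odds of mean positivity per degree, holding the other terms fixed. The supposed effect translates to ln(0.9)/10, or about −0.0105 per °C. I need to check whether the fit makes that same comparison.

Warm and cool observations differ in place as well as temperature. Valley, coastal and mountain counties may have different testing access, and a random intercept does not fully remove differences that correlate with climate. But I have up to 133 days per county, with a large fall in temperature from August to December. That should make within-county information dominant, and population is already included. I expect little leakage, which I can check by separating county mean temperature from daily departures.

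They also differ in season. Cases peak in both hot and cold months, so a raw correlation could mislead, but I adjust for prevalence. Growth in testing could still change what a given count of positives means, and that would matter for claiming that heat causes the difference. Here, though, the supposed relationship is already conditional on prevalence and population, which is what I am fitting. Likewise, earlier weather acting through earlier cases belongs to a total effect that I am not estimating.

Finally, small counties may have days with no positives, which a beta likelihood cannot accept. Dropping many of these could flatten the slope if they cluster in warm weather. They should be concentrated in a minority of counties, so I would handle them explicitly and check against a beta-binomial fit, without expecting a different conclusion.

I expect a coefficient near −0.0105 per °C, an odds ratio of about 0.90 per 10 °C, with uncertainty taken from the county bootstrap. That corresponds to positivity falling from 10% to about 9.1%, and I would report it as an adjusted association.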